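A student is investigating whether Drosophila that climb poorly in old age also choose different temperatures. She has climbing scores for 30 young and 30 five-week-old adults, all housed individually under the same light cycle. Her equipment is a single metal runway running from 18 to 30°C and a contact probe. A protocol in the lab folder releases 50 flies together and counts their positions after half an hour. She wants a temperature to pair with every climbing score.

Such values arise when a fly explores a gradient, comes to rest and has the temperature at that spot recorded. The result depends on both the animal and the hour, because preference moves upward between morning and evening.

**Question 1. Should she give each fly the half hour in the folder?**

No. That duration belongs to group assays. A solitary fly ordinarily settles within about three minutes, after which further waiting or tracking adds little. Sixty half-hour trials would take 30 hours before handling. She would have to accept many extra days, or long sessions in which late flies read warmer and obscure any relationship with climbing.

**Question 2. How should she collect the readings?**

She sets up the Fluon-coated runway under steady light, in a room near 25°C with 50–65% humidity, and lets it equilibrate for ten minutes. She introduces one fly, leaves it undisturbed for three minutes and measures the temperature once where it sits. She then retrieves it, records its identity and rechecks the gradient.

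Young and old flies alternate within a fixed two-hour period in their mid-afternoon, when preference is intermediate and can move either way. Flies per period equals its length divided by trial plus handling time. With a minute of handling, that is 120 ÷ 4 = 30, so she needs two afternoons.

**Question 3. What must she establish before trusting three minutes in old flies?**

She must show that they have time to arrive. Evidence for the short trial is modest and comes from wild-type flies in one laboratory. Slow walkers may need longer or become trapped at the cold end, imitating a cool preference. Using spare flies of each age, she compares 3, 10 and 20 minutes with about a dozen per duration and watches for cold immobilization. If drift is substantial relative to the expected age effect, she lengthens the trial for both ages and adds days.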